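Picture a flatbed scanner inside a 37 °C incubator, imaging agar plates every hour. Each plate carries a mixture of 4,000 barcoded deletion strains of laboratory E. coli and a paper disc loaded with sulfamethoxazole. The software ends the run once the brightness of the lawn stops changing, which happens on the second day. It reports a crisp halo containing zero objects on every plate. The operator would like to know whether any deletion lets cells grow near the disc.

Ask yourselves which cells told the software to stop. They were the lawn cells, which see hardly any drug. The cells we care about sit inside the halo, where even a resistant mutant may be partly inhibited. With sulfonamides, it can need about a week to form a visible colony. Hourly images of the first two days cannot tell you what will appear later, and neither can extra replicates.

So the main change is to turn off the automatic stop and run for seven days, protecting the agar from drying. Two days is generally enough for other drug classes, but here that zero is inconclusive.

Now for the full procedure. First, spread about ten million cells per 10 cm plate. The expected number of cells per strain under selection is (cells plated / number of strains) × (selective band area / plate area). The band just inside the halo edge is roughly 200 mm², so each of our strains gets dozens of cells there.

Second, scan parent-only plates for just as long. Drug effects fade and spontaneous mutants arise, so some late colonies will be background.

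Third, save the 48-hour image, but score on day seven. That endpoint comes from E. coli on supplemented M63, and the shortest adequate wait is unknown. Your scanner lets you check it: plot library counts minus control counts over at least a week and see where the excess levels off.

Fourth, read the barcodes of up to about 48 colonies per plate, and call only genes found in two or more separate colonies.

Fifth, mix each candidate 1:500 with its parent, repeat with the same long incubation and test four colonies from the halo. Three or four matches are strong confirmation.

If the halo stays empty, say only that you detected no resistance under these conditions. Tiny effects and essential genes may still have escaped you.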